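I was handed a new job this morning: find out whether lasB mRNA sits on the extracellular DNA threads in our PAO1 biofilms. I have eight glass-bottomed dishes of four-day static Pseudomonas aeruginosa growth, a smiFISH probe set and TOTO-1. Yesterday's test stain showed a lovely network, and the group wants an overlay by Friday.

My instinct is to preserve everything, but the DNA masks its bound RNA, so pristine threads would probably look empty. I need to digest them slightly before probing. I'll give unfixed dishes 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I in magnesium- and calcium-containing buffer for 30 minutes at 37°C, then rinse and hybridise. Overdoing it dissolves the network, so I'll settle on the smallest dose that lights up continuous threads. My negative controls need that same dose, or their darkness proves nothing. The untreated dish will show the original structure.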